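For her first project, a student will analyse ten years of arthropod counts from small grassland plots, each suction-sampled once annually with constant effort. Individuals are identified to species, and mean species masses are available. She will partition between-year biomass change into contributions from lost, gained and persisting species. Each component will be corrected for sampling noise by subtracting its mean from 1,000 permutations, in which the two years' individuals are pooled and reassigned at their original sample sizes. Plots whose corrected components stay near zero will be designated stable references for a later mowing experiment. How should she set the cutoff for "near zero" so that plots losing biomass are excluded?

Let's first work out what a declining plot would score. We take 200 individuals in one year and 100 in the next, with the same species proportions and a mean mass of 2 mg. Biomass falls from 400 to 200 mg, so the three raw components sum to −200 mg.

Now we pool the 300 individuals and deal them back into groups of 200 and 100. The groups average 400 and 200 mg, so the permuted components also sum to −200 mg. Subtracting gives zero for a plot that has lost half its biomass. Each component also has a corrected expectation of zero, because a proportional decline is just what this shuffle simulates.

In general, the null mean equals the change in count multiplied by the pooled mean mass. The correction therefore removes the abundance change and leaves shifts in composition. That could be appropriate if sample sizes reflected effort, but effort is constant here, so falling counts are part of the signal.

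Could a tighter cutoff help? Our halved plot is centred on zero, just like a stable one, so it cannot. More permutations would not help either, since 1,000 already reduce the simulation error to about 3% of the null standard deviation. Using mean species masses hides changes in body size within species, but that is unlikely to rival a twofold loss of individuals. Weather and sampling date can move annual catches substantially, which argues for judging all ten years together.

We therefore cannot set any cutoff on these components that excludes declining plots, and using one risks choosing badly deteriorating references. She should select on the ten-year trend in uncorrected total biomass, accepting a plot only if the confidence interval lies within an ecologically tolerable margin fixed beforehand, say 20% over the decade. If none qualifies, the data cannot establish stable references.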